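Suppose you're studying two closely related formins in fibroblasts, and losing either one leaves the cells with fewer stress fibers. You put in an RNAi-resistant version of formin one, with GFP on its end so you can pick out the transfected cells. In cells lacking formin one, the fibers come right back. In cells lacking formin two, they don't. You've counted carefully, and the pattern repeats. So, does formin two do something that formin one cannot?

Look at that GFP on the end. It might weaken formin one just enough that it still does its own job perfectly but can't cover for its relative. Your successful rescue doesn't exclude that.

So repeat both knockdowns with each resistant formin untagged, making GFP separately. Run the fusion alongside, blot for expression, and count fibers against unrescued and control cells. If untagged formin one now covers, it can substitute at that dose. If it's well expressed and rescues only itself, while formin two repairs its own loss, you can argue for different functions.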